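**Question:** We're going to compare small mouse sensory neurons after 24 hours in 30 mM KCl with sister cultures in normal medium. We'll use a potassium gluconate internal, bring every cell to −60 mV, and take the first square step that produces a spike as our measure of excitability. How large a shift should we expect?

**Best answer:** Most people would worry about unequal resting potentials, but your common holding voltage covers that.

I'd look instead at how little your endpoint demands. When an output needs only part of the available machinery, much can disappear unnoticed. Cells that lose nine tenths of the receptor US28 keep about half its signal, probably because a little receptor nearly saturates the pathway.

One spike at step onset probably needs only part of the sodium current, since the channels have little time to inactivate. You may see no convincing shift, and conclude that a less excitable neuron is normal.

Slow ramps allow inactivation, and they do reveal this loss. Run them alongside steps in every cell, fixed at 1 s, adding 10 pA per sweep up to 1 nA. Expect higher ramp rheobase and more failures after KCl. Keep those failures, censored at 1 nA, once a step confirms that the cell can spike. Finally, go past the first spike and count firing at two, three and four times step rheobase.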